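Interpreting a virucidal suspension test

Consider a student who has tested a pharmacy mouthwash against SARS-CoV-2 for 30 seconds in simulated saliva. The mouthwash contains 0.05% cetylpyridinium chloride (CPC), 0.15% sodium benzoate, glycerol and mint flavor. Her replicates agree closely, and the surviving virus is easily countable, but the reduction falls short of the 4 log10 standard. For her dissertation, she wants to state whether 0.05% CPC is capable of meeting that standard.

A log reduction measured on a mouthwash belongs to the whole mixture, including any ingredients that hold the antiseptic back. Benzoate is one such ingredient and can leave on the order of a hundred times more virus infectious. It probably draws CPC into micelles, although the mechanism is uncertain and the evidence for the effect is narrow.

The student should first compare amounts, using mM = 10,000 × percent (w/v) / molecular weight. Sodium benzoate (144) comes to about 10 mM and CPC (340) to about 1.5 mM, so the suspect is in large excess.

The deciding experiment sets the mouthwash beside pure CPC, CPC with benzoate and, if obtainable, the vehicle. Concentrations, pH, saliva and timing must match. She should end exposure promptly, verify recovery and cytotoxicity, and compute log10(control titer / treated titer). Weaker inactivation with benzoate shows antagonism, and agreement between that mixture and the mouthwash suggests it explains the shortfall. If both CPC solutions leave nothing detectable, she should shorten exposure.

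Until then, she can conclude only that this formulation missed the standard and probably understates CPC. No fixed correction is valid.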